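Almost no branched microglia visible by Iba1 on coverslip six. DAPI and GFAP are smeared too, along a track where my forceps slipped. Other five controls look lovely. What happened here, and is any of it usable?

Your forceps almost certainly scraped the cell layer. Smearing of DAPI and GFAP along the same track points to mechanical damage, and five good controls argue against a problem with the staining batch. The rest of the coverslip may well be usable.

1. Look well away from the track. If nuclei and astrocytes are intact and the microglia resemble those on the other controls, keep those areas.
2. Mask the track plus a margin of about one field, drawing it from DAPI and GFAP so that Iba1 doesn't influence your choice. Sample your usual number of fields from what remains, and normalize counts to the area analyzed.
3. If branched microglia are scarce everywhere, or too few intact fields remain, drop the coverslip. It may also have dried or slid during the slip, and restaining won't restore lost cells. If the slip happened before fixation, I'd drop it regardless, because injury can change microglial shape beyond the scratch.

Record the reason and apply the same rule to treated coverslips. Five good controls should be plenty, so this doesn't call for a repeat.

Next time, leave some PBS in the well and lift the coverslip's edge with a bent needle before gripping the rim with fine forceps.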